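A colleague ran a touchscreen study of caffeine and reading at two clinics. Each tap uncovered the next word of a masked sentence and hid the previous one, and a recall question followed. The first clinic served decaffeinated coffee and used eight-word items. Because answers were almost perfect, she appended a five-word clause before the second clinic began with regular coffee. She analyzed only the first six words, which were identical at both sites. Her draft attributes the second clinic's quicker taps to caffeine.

The draft's conclusion does not follow, because sentence length changed along with the drink. Restricting analysis to identical early words seems protective, but the tablet presents a moving window, and lengthening such sentences can cut times on unchanged words by around a quarter. This can happen even as recall gets harder. One untested possibility is that the visible mask prompts readers to ration their time.

She should randomize drinks within each clinic and give everyone the thirteen-word items, with the same trial count, fillers and questions. She can then fit log(RT) ~ drink * trial + clinic + (1 | participant) + (1 | item), with trial standardized and drink coded −0.5 for decaffeinated and +0.5 for regular. The drink coefficient b gives a percentage change of 100 × (exp(b) − 1).

Adding a length covariate cannot rescue the existing data, since length, drink and clinic coincide completely. Nor should she subtract a quarter, which is only a rough figure from incidental evidence. Randomizing length as a second factor would show its size on her tablets.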